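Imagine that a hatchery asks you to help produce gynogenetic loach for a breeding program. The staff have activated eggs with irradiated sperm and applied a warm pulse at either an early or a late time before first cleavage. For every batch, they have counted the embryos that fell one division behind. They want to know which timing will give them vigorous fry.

Most of us would pick whichever time stalls more embryos. But doubling a genome and withstanding heat are different things. Zebrafish tolerate heating best during roughly two minutes between pronuclear fusion and first prophase, about 18 minutes in at 28 °C, which lies between their two customary shock times.

That window is untested in loach, so treat the stage as a hypothesis. Stain a timed series to find when fusion ends, then heat siblings at closely spaced times around it, including both existing settings. Verify ploidy, and choose by normal swimming fry, counted against both selected embryos and treated eggs.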